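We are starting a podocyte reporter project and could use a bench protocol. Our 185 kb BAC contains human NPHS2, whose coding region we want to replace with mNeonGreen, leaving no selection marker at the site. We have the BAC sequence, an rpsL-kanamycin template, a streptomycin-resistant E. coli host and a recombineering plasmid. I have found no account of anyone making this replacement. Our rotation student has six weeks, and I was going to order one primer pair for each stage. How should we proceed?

Order two pairs for the first stage and insert the cassette in both directions in parallel. A cassette with its own promoter, destined for removal, looks as though it could face either way. Yet the intermediate must propagate in E. coli, and direction can decide whether you recover it at all. A single design could cost your student weeks.

At human transthyretin, the workable direction is opposite to the gene. The cause is unknown, and one locus cannot predict NPHS2. If you can afford only one design, opposite is a weakly supported first choice.

1. Call the 50 sense-strand bases before the start codon U, and the 50 after the stop codon D. Read the cassette from its promoter to its kanamycin end. Call its first 24 bases A and the reverse complement of its last 24 bases B.

2. Write the primers 5′ to 3′. For the opposite direction, use U followed by B, and the reverse complement of D followed by A. For the same direction, exchange A and B.

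3. Recombineer the two products separately, alongside a positive control, and select on kanamycin plus the backbone antibiotic.

4. Screen both junctions by PCR in 96-well plates. For the opposite design, pair the upstream genomic primer with one reading out of the kanamycin end, and the downstream genomic primer with one reading out of the promoter end. Switch those pairings for the other design.

5. Check positives by restriction digestion and pulsed-field electrophoresis.

6. Electroporate verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette, because modified and unmodified BACs can share a cell. Continue with whichever version keeps its digest and streptomycin sensitivity after regrowth.

7. Restore the recombineering functions and exchange the cassette for mNeonGreen on streptomycin. The reporter must follow NPHS2's direction regardless of which intermediate you use.

8. Retransform to remove leftover intermediate, repeat the digest, and sequence the insert and junctions.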